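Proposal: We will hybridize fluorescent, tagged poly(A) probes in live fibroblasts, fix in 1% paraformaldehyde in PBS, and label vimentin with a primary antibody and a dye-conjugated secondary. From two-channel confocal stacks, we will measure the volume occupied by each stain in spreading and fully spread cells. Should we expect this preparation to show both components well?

Review: The fixative here is the customary one for RNA, but the experiment also involves a protein. Such a choice can depress a readout that depends on a reaction between two labels. In proximity ligation between live-hybridized mRNA and vimentin, paraformaldehyde gives fewer puncta than methanol and acetone, possibly because of crosslinking, and contacts are undercounted.

That loss, however, appears in the ligation signal, and this proposal has no ligation. It reads probe fluorescence and ordinary immunofluorescence, which are similar under either fixation.

Expect clear filaments and well-retained probe. Go ahead with 1% paraformaldehyde for 10 minutes, permeabilize in 0.2% Triton X-100 for 5 minutes, and stain and measure the two channels as proposed.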